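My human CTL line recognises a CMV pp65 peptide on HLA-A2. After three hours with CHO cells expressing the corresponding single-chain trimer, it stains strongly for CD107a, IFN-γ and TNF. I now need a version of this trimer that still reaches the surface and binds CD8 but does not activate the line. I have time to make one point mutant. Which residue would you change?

Those signals arise when TCRs engage even a little ligand, so a partly impaired trimer can still produce them. That makes the published hotspot K66A unreliable. It can also reduce surface expression, tethered peptide notwithstanding.

Make V152E instead, counting from the mature heavy chain's first residue. It can silence unrelated TCRs and succeed where other helix changes leave activity. Only two specificities support it, so test your line against high-expressing clones matched to wild type. All three markers must drop to the background given by untransfected CHO cells.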